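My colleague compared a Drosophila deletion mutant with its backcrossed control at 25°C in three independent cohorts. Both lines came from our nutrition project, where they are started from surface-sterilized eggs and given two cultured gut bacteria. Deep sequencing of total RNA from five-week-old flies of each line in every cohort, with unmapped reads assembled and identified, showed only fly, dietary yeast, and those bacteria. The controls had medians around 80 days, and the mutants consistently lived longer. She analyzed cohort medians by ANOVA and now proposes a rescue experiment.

The detail that matters is that aged flies from both lines were sequenced in every cohort, and no viral RNA turned up. Separately kept stocks can differ in symptomless infections, particularly Nora virus, which passes through feces and is not controlled by backcrossing. When only the control carries it, an ordinary mutant can look long-lived. Stocks of unknown status therefore need RT-qPCR screening, followed by embryo bleaching and retesting if any are positive.

Here that question has already been answered. Nora is an RNA virus that tends to be most abundant in older flies, so these samples were well suited to revealing it. They also came from the experimental cohorts themselves, which covers reinfection after the eggs were sterilized. The control lifespan is consistent with healthy flies at this temperature.

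She has no reason to clean the lines again or repeat the survival work. Her analysis correctly treats the cohort as the replicate. She should go ahead with the rescue and see whether restoring the gene returns lifespan to the control value.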